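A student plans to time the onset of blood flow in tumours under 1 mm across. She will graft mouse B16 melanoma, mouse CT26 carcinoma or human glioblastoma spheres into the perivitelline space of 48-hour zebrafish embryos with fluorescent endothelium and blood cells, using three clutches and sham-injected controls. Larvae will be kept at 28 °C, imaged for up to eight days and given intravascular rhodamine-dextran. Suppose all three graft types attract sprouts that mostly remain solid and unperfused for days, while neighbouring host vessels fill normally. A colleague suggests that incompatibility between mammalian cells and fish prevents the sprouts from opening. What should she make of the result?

I first ask what incompatibility would have to break. The sprouts are fish endothelium connected to fish vessels, and they open using their own polarity machinery, junctions and blood pressure. The graft's most obvious contribution is an angiogenic signal, which evidently crosses the species gap because the sprouts arrive. Adaptive rejection is not yet functional at this age, and mammalian grafts are known to be able to acquire perfused vessels in zebrafish.

All three grafts are mammalian, so their agreement cannot strictly exclude a shared mismatch. Still, that mismatch would have to spare sprouting and neighbouring vessels while selectively blocking lumen formation in three quite different tumours. I find it more likely that strong, disorganised angiogenic signalling produces sprouts well before they connect into loops that can carry flow. Any cords that eventually open would argue further against a block.

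I also wonder about 28 °C, which slows mammalian cells and could alter their signalling. That may shift the timing, but the temperature suits the endothelium, and normal filling of host vessels shows that circulation and dextran delivery work.

I would therefore read the result as a real phase in which these microtumours contain endothelial cords before they have a blood supply. She should record first sprout entry, dextran entry and blood cell passage separately for each graft, counting those still unperfused at the end as not yet open. Incompatibility is an unlikely explanation, although the number of days belongs to this model and would need checking in mouse microtumours before being applied to mammals.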